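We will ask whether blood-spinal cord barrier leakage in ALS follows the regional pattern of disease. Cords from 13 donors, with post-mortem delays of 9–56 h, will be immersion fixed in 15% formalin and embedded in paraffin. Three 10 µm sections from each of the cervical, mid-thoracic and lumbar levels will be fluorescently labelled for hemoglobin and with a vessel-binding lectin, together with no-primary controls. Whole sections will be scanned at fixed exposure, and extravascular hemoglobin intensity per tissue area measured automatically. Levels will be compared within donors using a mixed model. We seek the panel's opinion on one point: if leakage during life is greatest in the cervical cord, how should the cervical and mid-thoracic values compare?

I'll follow the hemoglobin from the vessel outward. In life, some escapes into tissue and is gradually cleared, so what remains reflects fairly recent leakage. After death, red cells can lyse and release more. Could that seepage erase the pattern? All three levels share each donor's delay, so it should mainly add background that the within-donor comparison absorbs. To reverse the order, it would have to favor the thoracic cord by more than the true difference. Dependent pooling of blood could contribute, but I have no strong reason to expect it to dominate, particularly with refrigeration. I would check whether the regional difference drifts with delay.

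Next, formalin penetrates a structure this thin at similar rates across levels and crosslinks the hemoglobin, so processing losses should be comparable. The lectin mask excludes what remains inside vessels, and dividing by area accounts for the larger cervical section.

I therefore expect cervical extravascular hemoglobin per tissue area to exceed the mid-thoracic value within donors, giving a positive cervical-minus-thoracic estimate in the mixed model. Shared post-mortem background may make the fold difference smaller than it was in life, but the direction should hold.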